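A rigid rule for accepting data makes its mistakes in one place, among the true cases that lack the property it demands.

Food microbiologists track Listeria innocua by cutting its DNA with two enzymes and comparing the fragments. Some strains never give a pattern with one enzyme, possibly because methylation blocks it. Requiring both patterns removes those strains entirely, even when they are a factory's dominant residents, and persistence is underestimated.

Because such losses are concentrated, collecting more data under the same rule does not repair them.

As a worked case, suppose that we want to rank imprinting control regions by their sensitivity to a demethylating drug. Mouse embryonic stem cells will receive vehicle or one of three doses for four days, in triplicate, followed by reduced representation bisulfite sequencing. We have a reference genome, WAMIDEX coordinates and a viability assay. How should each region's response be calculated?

Requiring CpGs to overlap the coordinates resembles requiring the second enzyme. Isolates vanish by the strain, and CpGs vanish by the patch, since this sequencing method samples short clusters. Where the catalogue splits or truncates a real region, nearly all its informative sites can go together. A sensitive locus could drop out of the ranking despite excellent coverage.

The rejected sites should therefore be examined before any ranking. Plot all covered CpGs within, between and 1–2 kb around the intervals. A drug can lower methylation almost anywhere, so a decrease alone is insufficient: look for adjoining runs that also sit near 50% with vehicle, and confirm important ones with allele-specific data. Merge or extend across those runs, stopping where pattern or coverage ends. Use the same boundaries at every dose, average all CpGs with at least 20 reads in every sample, and present the ranking under both original and revised coordinates.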